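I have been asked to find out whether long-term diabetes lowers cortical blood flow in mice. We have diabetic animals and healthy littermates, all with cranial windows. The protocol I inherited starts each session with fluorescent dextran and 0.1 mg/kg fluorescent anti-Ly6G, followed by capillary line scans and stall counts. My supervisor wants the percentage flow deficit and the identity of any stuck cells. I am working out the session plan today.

My concern is that first injection. The dose won't deplete neutrophils, but it can still change their behaviour. In amyloid mice it can raise cerebral flow without a detectable rise in wild-types, probably by weakening neutrophil adhesion. If my diabetic mice have many neutrophil stalls and their littermates few, identical injections could mainly help the diabetic group. I would then report a partly rescued deficit.

So I'll give dextran alone, record resting flow, and count stalls as motionless shadows in the plasma. My reported deficit will be 1 − (diabetic flow/control flow) from those recordings. The antibody goes in last, to identify cells. Stalls may be fewer and shorter by then, and finding some neutrophils still stuck won't prove that none were released.

Does this really carry over to diabetes? I don't know. Even in amyloid mice, the low-dose evidence is thin and labs disagree. I'll check by following the same vessels before and after injection in both groups, with isotype-injected animals for drift, and testing the disease-by-treatment interaction.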